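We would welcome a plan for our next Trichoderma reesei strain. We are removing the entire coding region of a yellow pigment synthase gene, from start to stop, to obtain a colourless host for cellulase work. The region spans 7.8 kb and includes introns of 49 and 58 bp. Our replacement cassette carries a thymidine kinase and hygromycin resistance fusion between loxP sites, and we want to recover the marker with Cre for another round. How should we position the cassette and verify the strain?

The position of a loxP scar matters when a gene must work again after excision, because a scar in a short intron can impair it even with the splice signals preserved. You are removing the whole coding region, introns included, so there is no function to restore. An ordinary replacement is right.

1. Amplify roughly 1 kb on each side of the coding region as homology arms. Check that the deletion spares neighbouring genes.
2. Assemble the arms around the cassette, with both loxP sites facing the same way so that Cre excises it. Write out the expected alleles.
3. Transform, select on hygromycin, and purify candidates through single spores. Confirm both junctions, absence of the coding region and loss of yellow pigment.
4. Find a fluorodeoxyuridine concentration that stops the cassette strain but lets wild type grow. About 60 µg/L is a starting point borrowed from Fusarium, so titrate it for your species.
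5. Treat protoplasts with Cre protein and plate them on that medium. Plate an equal portion without Cre to measure background resistance.
6. Genotype survivors with two flanking primers and one inside the cassette, placed to give distinguishable products. The excised band should equal the wild-type length minus the deletion, plus 34 bp and any cloning remnants. Because the wild-type product may be too long to amplify, also run a short PCR within the coding region.
7. Repurify any colony giving both cassette and excised bands, since it probably contains mixed nuclei. Sequence the final junction and confirm hygromycin sensitivity.

The strain should remain colourless both before and after Cre, so judge excision by PCR. Results with these methods vary among labs, so check several independent isolates against the parent for growth and cellulase output before choosing your host.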